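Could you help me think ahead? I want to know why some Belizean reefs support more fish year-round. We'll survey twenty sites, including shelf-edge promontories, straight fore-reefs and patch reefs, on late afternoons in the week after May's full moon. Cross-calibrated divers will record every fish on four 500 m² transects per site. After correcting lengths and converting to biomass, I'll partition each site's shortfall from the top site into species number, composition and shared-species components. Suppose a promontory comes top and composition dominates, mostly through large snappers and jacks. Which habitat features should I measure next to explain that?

Your timing is what stands out. Late afternoons in the week after May's full moon are when cubera, dog and mutton snappers, along with several jacks, gather to spawn at Belize's shelf-edge promontories. A promontory that comes top because of those fish is probably hosting a spawning aggregation.

An occasional passing school would mostly add noise, but this movement favours one reef type, and it can be very large. Your transects cover 2,000 m² per site, so a resident biomass of roughly 100 g/m² would amount to 200 kg. Just a hundred visiting snappers at 5 kg each would add 500 kg, and aggregations can hold thousands. Some may also have left your other sites to get there, widening the gap from both ends.

Because every shortfall is measured against the top site, those visitors would affect all nineteen comparisons. The partition would report that other reefs lack large-bodied species, giving you a dominant composition term even if the sites support similar biomass for most of the year. Habitat measurements would then tend to explain where fish spawn.

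I would move the main survey to around the new moon and repeat it in several seasons, checking local spawning times with fishers and reserve managers. If you keep the May round, treat it as a separate measure of spawning use, and record dense schooling, courtship, colour changes and swollen bellies. Rerunning the partition without aggregating species is a useful sensitivity check, although it also removes true residents.

If the promontory still leads outside spawning periods, then measure structural relief, large refuges, depth, currents and distance to mangrove and seagrass nurseries, alongside fishing pressure.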